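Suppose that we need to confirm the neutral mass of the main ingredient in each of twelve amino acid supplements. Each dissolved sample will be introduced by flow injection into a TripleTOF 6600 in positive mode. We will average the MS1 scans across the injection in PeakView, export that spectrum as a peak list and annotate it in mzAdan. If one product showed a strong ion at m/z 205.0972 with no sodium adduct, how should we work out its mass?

Begin with what electrospray does to a molecule of mass M. Protonation gives an ion at M + 1.0073, sodium attachment gives M + 22.9892, and loss of ammonia from the protonated form gives M − 16.0193. One peak cannot tell you which of these it is. Two related peaks can, because their spacing identifies the ion types, and both must then lead to the same M.

Software can destroy this evidence. When positive-mode TripleTOF SWATH data are centroided with MSConvert and picked with XCMS centWave, the default prefilter rejects traces lacking three scans above an intensity of 100. Most protonated ions survive, but most adducts and fragments go, and the remedy is to set `prefilter = c(0, 0)`.

Here, however, the averaged spectrum goes straight from PeakView to mzAdan. It never passes through centWave, so that filter cannot account for a missing adduct. Ordinary annotation applies:

1. Average the scans across the injection, and treat a solvent blank in the same way to recognize background ions.
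2. Export the peak list and run mzAdan with a mass tolerance suited to the calibration.
3. Take the strong ion provisionally as [M+H]+, which gives M = 205.0972 − 1.0073 = 204.0899.
4. Calculate its possible partners. The sodium adduct would lie at 227.0791 and the ammonia-loss fragment at 188.0706.
5. Look for them in the averaged spectrum. A matching fragment supports the assignment even without sodium, whereas an ion with no partner remains tentative.
6. Compare M with the labeled ingredient. This value agrees with tryptophan, although mass alone does not exclude isomers.

If the averaged spectrum has no peak at 227.0791, record the sodium adduct as not detected under these conditions. Process all twelve products through PeakView and mzAdan as planned.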